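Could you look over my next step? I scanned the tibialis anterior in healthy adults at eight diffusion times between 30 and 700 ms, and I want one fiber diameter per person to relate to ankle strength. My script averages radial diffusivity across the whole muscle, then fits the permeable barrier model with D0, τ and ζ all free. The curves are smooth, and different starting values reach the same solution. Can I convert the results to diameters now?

Yes, go ahead. Diameters tend to come out too small when someone steadies noisy voxel fits by fixing D0 to axial diffusivity, which probably exceeds the appropriate value. Your script estimates D0 from the whole-muscle radial curve itself, so that assumption never enters and there is nothing to rescale.

Calculate a = 2√(D0·τ)/ζ from each person's fitted parameters. With D0 in µm²/ms and τ in ms, you will get micrometers. Inspect the residuals as you normally would, report the fit uncertainty, and run your planned analysis against ankle strength.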